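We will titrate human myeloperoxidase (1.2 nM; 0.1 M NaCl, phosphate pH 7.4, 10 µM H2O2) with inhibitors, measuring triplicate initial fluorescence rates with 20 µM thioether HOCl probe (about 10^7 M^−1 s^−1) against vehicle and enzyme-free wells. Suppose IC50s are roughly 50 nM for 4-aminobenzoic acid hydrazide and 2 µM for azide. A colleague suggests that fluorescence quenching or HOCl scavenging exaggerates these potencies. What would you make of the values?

I'll follow the HOCl from the enzyme to the recorded slope. Once released, it can react with the probe, the inhibitor, leftover peroxide or the enzyme itself. The probe captures it at about 10^7 M^−1 s^−1 times 20 µM, or 200 s^−1, which easily outruns 10 µM peroxide and nanomolar protein. The probe also exceeds the total possible HOCl twofold, so it stays plentiful during an initial rate.

Could the inhibitors take half? The hydrazide at 50 nM would need a rate constant of about 4 × 10^9 M^−1 s^−1, essentially the diffusion limit, and even then it would be used up after intercepting a tiny amount of oxidant. Azide at 2 µM would need about 10^8 M^−1 s^−1, comparable to the fastest thiol reactions and implausible for azide at this pH. Scavenging therefore cannot account for much of either value.

Next, the oxidised probe has to emit. With a fluorescence lifetime of a few nanoseconds, even diffusion-limited quenching by 2 µM azide would remove only roughly 0.01% of the light. Static quenching would require remarkably tight binding, and neither compound absorbs enough at these concentrations to filter the light.

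Finally, the slopes become an IC50. The enzyme is about fortyfold below the lower value, so binding barely depletes the inhibitor. The hydrazide does inactivate myeloperoxidase during turnover, so its IC50 depends on the timing and peroxide concentration, but that is real enzyme inhibition.

I would accept roughly 50 nM and 2 µM as genuine IC50s under these conditions, with the hydrazide about fortyfold more potent, and report the measurement window alongside them. Both inhibitors are too dilute for quenching or scavenging to exaggerate their potencies appreciably.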